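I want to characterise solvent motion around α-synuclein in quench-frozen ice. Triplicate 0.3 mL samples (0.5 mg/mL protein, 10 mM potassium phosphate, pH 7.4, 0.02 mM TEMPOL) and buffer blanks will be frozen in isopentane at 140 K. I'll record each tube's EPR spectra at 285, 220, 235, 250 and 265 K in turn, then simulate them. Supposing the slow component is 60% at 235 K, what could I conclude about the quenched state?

TEMPOL's line shape reports how fast the probe tumbles wherever it sits during the measurement, so I need to follow the tube's history. The first spectrum is at 285 K, about 12 degrees above melting. A 0.3 mL sample will thaw as it equilibrates, then refreeze in the cryostat on the way to 220 K. That cooling is far slower than an isopentane quench, so ice grain size, solute segregation and possibly protein association are all set afresh. Any annealing between 220 and 235 K is minor beside this complete reset.

Would I see a slow component without protein? I might, because freezing concentrates TEMPOL and phosphate into viscous pockets. The blanks can reveal that contribution, but they thaw too, so they cannot recover the quenched state.

I could therefore conclude nothing about the quenched state from the 60%. It means that about 60% of the probe tumbles slowly at 235 K in a thawed and refrozen sample. I would load freshly quenched tubes into a precooled cavity, record 220, 235, 250 and 265 K, and leave 285 K until last or use a separate aliquot. Returning to 220 K before melting would show whether warming had changed the ice.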